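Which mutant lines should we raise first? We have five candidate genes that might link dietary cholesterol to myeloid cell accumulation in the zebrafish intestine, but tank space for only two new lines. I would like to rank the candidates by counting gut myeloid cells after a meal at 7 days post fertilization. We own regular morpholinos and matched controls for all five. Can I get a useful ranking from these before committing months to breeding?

Best answer: You can get useful leads, provided the oligos are acting at mealtime. Egg injections wear off after about day 5, so a ranking based on them could mostly reflect which oligo lasts longest.

Just add the morpholinos to the water. At 6 days this partially knocks down gut genes, without gavage or conjugates. Targeting ASC or IL-1β this way prevents the very accumulation you are counting, so either makes a good positive control.

Give each candidate its own dishes at 20 µM for 24 hours from day 6, then keep the oligo in through a 6-hour meal. Run siblings in matched control oligo and count blind. Stable proteins need longer to decay. For those, start from 48 hours, which partially lowers GFP, and adjust, keeping the controls the same age.

Efficacy isn't established for your five targets, so a negative could mean that too much protein remained. Leave those genes unresolved, with no mark against them. Give your two tanks to candidates whose oligos reproducibly reduce accumulation, and let the nulls show what complete loss does.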